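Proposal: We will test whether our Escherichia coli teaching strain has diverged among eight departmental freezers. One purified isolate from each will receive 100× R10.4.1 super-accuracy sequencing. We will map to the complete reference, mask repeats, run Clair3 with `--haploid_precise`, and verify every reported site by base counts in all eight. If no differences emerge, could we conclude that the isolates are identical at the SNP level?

Review: The verification reaches only candidates that have already survived two automatic exclusions. When admission depends on a property that some true cases lack, checking the survivors says nothing about those cases. Cell engineers likewise lose working clones by demanding extra CRY1 protein, since this self-repressing regulator can be more active yet less abundant, possibly through feedback.

Here a SNP must be labelled homozygous and lie outside a repeat. A mutation private to one freezer need fail only once to disappear, so an empty table could wrongly certify diverged stocks as identical.

For reasons still unclear, Clair3 labels some well-supported SNPs heterozygous, and `--haploid_precise` drops them without warning. Please don't admit all heterozygous calls, which costs more accuracy than it gains. Keep the mapping, add BCFtools on the same alignments, and recount the union of sites in all eight isolates, requiring a clear majority on both strands or assigning N. Unmask repeats where reads map uniquely at normal depth. These steps should recover omissions, although the pooling hasn't been benchmarked. Before reporting "no SNPs detected", validate against Illumina on a subset and cross-check with polished assemblies.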